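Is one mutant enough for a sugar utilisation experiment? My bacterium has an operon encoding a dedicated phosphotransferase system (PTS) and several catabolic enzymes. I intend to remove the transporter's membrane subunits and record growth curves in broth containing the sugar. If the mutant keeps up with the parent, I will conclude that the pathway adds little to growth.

One can be enough, once you show that it has stopped using the sugar. A mutant that still feeds can keep up with its parent however valuable the pathway is. E. coli PBIO729 lacking the transporter genes sorAM still grows on 1% L-sorbose, probably by importing it through other PTSs. Deleting the reductase gene sorE stops that growth.

Your organism could go either way. Put parent and mutant in minimal medium with your working sugar concentration, include glucose and carbon-free controls, and give them about 72 hours. Also divide each strain's area under the curve in broth with sugar by its area in plain broth. A value well above one points to feeding.

A value well below one means inhibition, which is what 1% sorbose does to the sorE mutant. In that event, see whether less sugar helps. If it does not, describe the deficit as lost nutrition plus sensitivity.

If your transporter mutant shows no use, keep it. If it still feeds, try an in-frame deletion of the first pathway-specific enzyme with no obvious backup, repeat the tests, and complement it before judging the pathway.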